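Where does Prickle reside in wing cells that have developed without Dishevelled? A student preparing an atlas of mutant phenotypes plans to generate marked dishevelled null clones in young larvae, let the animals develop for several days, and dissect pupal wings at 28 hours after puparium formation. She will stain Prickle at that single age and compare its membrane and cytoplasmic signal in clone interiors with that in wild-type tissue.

A fixed image records the distribution of a protein at one interval after a perturbation. We can write that distribution as P(t) = L + R(t), where L is the lasting state and R(t) is any passing response. The sampling schedule follows from which term we want.

R matters when Dishevelled is removed suddenly. Sequestering the tagged protein releases Prickle despite an untagged copy, and the release extends into distal neighbors. After protease cleavage, Prickle is back at membranes within an hour. Studying that response requires immediate and one-hour samples, with checks on the rescue and on cells around the clone.

Here the clones are founded days before dissection, and the atlas asks for L. Null clones do not show the brief release, so the image gives P = L directly. An extra sample timed to catch R would add nothing to this question.

She should stain the 28-hour wings as planned, use matched imaging settings, average measurements per wing, and report the result as Prickle's distribution in the lasting absence of Dishevelled.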